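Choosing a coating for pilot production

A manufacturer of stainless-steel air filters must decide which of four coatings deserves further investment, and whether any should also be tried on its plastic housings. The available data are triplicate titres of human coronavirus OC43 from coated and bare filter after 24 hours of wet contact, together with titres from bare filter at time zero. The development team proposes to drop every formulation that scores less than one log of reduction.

A log reduction measures only the improvement over the reference surface, and that surface may be active. Over a day of wet contact, stainless-steel filter can lower recoverable OC43 by roughly four logs beyond natural decay. The proposed cutoff could therefore discard useful coatings, however precise the replicates.

Begin with the absolute titres. If bare filter has lost well over one log, or lies near the detection limit, postpone the selection. Check the standard's minimum recovery for incubated controls as well.

Repeat the assay with at least three empty sterile plastic dishes, using the same inoculum, cover film, incubation and recovery. Again recover bare specimens immediately. Express the results as mean log₁₀ titres per cm² for time zero (U₀), plastic (P), bare filter (U) and coated filter (C), and report four quantities.

- Background decay equals U₀ − P.
- Substrate activity equals P − U.
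- Activity of the coated article equals P − C.
- The standard reduction equals U − C.

When U is near P and comfortably detectable, the original comparison can guide selection. When both collapse, use a shorter exposure.

When U lies far below P, seek conditions in which the steel is inactive. Put 75 µL of virus on 2.5 cm coated and bare squares and on plastic. Leave them uncovered in a safety cabinet until dry, about three hours, then recover and titrate. Confirm that U remains close to P before ranking coatings by U − C.

Use both exposures in the decision. A coating may work on drying yet perform worse than bare steel when wet. P − C departs from ISO 21702 and can include the effect of exposed metal, so candidates for the housings need testing on that plastic. Reduced recovery can also reflect retained virus. Evidence for the steel effect is narrow, and each combination of virus, substrate and exposure needs its own check.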